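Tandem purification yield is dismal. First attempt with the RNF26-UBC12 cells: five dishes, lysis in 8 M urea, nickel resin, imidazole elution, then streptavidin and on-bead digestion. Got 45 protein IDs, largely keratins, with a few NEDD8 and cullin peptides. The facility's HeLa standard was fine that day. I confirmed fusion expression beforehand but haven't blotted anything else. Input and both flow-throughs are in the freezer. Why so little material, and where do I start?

My best bet is too little tagged, biotinylated NEDD8 going in. Cullins should be prominent even if the RNF26 fusion is inactive, so their scarcity points to the tag or purification. The keratins mostly reflect a nearly empty sample.

Start by blotting equal proportions of input and both flow-throughs with streptavidin-HRP and anti-NEDD8, alongside parental lysate. Look for tagged cullins around 100 kDa, and don't boil the urea samples.

If the input is weak, a His blot separates poor expression from poor biotinylation. The former needs a better tagged NEDD8 line, the latter a few micromolar biotin overnight, plus BirA if you use an AviTag. Signal in the nickel flow-through means failed binding, so use fresh urea at pH 8, no EDTA or DTT, and at most 10 mM imidazole. Signal in the streptavidin flow-through calls for more beads and overnight binding.

With good input and empty flow-throughs, material either stayed on the nickel, washed off or wasn't digested. Elute with 300 mM imidazole or EDTA, and get urea below 2 M before adding trypsin.

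Pilot the fix on one dish, keeping every fraction and including detergent to extract RNF26's membrane partners. Check too that the fusion adds conjugates over tagged NEDD8 alone, since membrane-anchored fusions can express yet barely label. If it doesn't, short RING-free cytosolic fragments may do better. Once the fusion labels and cullins blot strongly off the final beads, scale to 10 to 20 large dishes. If losses persist, use streptavidin alone with harsh washes.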